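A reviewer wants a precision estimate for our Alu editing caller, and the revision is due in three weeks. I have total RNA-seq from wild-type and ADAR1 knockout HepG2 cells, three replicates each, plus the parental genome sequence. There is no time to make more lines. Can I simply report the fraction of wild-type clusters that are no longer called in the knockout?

That could badly understate your precision. ADAR2 remains active and can sustain nearly half of clustered Alu editing, mostly intronic. The proper test uses an ADAR1/ADAR2 double knockout, accepting clusters whose editing drops there by at least 85%. Without that line, report bounds.

1. Recount every wild-type cluster in both genotypes as G/(A+G) over reference adenosines. Let N be the number well covered in both.
2. Count those reproducibly reduced in the knockout, even if still called, as D. These are ADAR1-dependent.
3. Among the others, count those explained by genomic variants or misalignment as F. The rest are unresolved.
4. State that precision lies between D/N and (N − F)/N.

Other groups' results on residual editing are mixed, so see whether it matters in your cells. Run the caller on the knockout alone and compare editing-type clusters with identically filtered C-to-T and G-to-A clusters. A clear excess, especially in introns, points to real surviving editing and shows the reviewer why persistence alone cannot make a call false.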